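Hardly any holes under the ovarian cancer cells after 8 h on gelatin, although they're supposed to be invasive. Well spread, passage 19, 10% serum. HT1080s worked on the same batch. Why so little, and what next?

My best bet is that 8 h is simply too short. HT1080s are unusually fast degraders, and many ovarian lines need 24 to 48 h. Your control shows that the gelatin is fine.

The likely causes, in order, are:

- They are slow. Fix at 8, 24 and 48 h, seeding at about 30 to 50% confluence so you can still assign holes to cells.
- Your line makes few invadopodia or little MT1-MMP. Invasion through Matrigel doesn't guarantee gelatin degradation. Blot for MT1-MMP and Tks5 beside HT1080 lysate.
- They need a stimulus, or serum inhibitors are masking weak activity. Let them attach in 10% serum, then compare 1% serum with and without EGF at about 25 to 50 ng/ml.

I'd run the time course with the serum conditions added at 24 h, keeping HT1080s as the positive control. Stain for actin and cortactin or Tks5, which you can also do on a spare 8 h coverslip. Ventral puncta without holes suggest slow or weak proteolysis, while no puncta suggests a problem with assembly. Look between the cells too, since they can walk away from their holes or release proteases that act at a distance. If spots there exceed those on a coverslip incubated without cells, count them separately.

Passage 19 alone wouldn't worry me, but if 48 h is still blank, try an early, mycoplasma-negative vial. After that, I'd switch lines or measure spheroid invasion into collagen I, with and without GM6001.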